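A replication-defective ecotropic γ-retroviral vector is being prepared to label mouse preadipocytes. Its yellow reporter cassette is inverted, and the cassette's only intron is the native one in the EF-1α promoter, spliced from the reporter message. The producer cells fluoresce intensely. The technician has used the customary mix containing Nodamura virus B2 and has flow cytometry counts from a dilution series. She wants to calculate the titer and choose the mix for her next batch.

Keep B2 and calculate the titer in the ordinary way. The choice follows from which RNAs the producers make.

Each transducing particle requires a genome transcript. An inverted promoter supplies a complementary strand, and the resulting duplex triggers a response that reduces output. B2's net effect is therefore the output it recovers minus any cost it imposes. When a genome-sense intron carries an early antisense polyadenylation signal, the recoverable amount approaches zero, and the net effect can turn negative.

Here the intron is simply part of EF-1α and does not terminate the reporter message. Intense fluorescence confirms that the opposing strand is made in full. There is still output to recover, so B2 remains appropriate, although rescue will be partial.

Now let N seeded cells receive V mL of a stock containing T transducing units per mL. The mean number of events per cell is TV/N. Below 20% positive, most positive cells reflect a single event, so the positive fraction f approximates TV/N. She should choose such a dilution and report T = fN/V.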